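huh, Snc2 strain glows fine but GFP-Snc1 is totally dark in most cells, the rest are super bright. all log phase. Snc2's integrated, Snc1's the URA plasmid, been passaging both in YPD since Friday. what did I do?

Most of your cells have almost certainly lost the plasmid. YPD contains uracil, so nothing has selected for URA3 since Friday, while integrated Snc2 stays put. The very bright cells probably carry extra copies, especially if it's a 2-micron plasmid.

1. Streak the Snc1 strain from your frozen stock onto SC minus uracil and give it two to three days at 30°C. If you have no stock, streak the current culture, since only cells with the plasmid should grow.
2. Pick two or three colonies and grow them overnight in SC minus uracil.
3. Dilute to an OD600 of about 0.15 in the same medium and image at 0.5 to 0.8. Grow Snc2 in matching medium plus uracil, which also avoids YPD's autofluorescence.
4. Freeze a good culture in 15% glycerol.

To confirm the cause, plate about 200 cells from today's culture on each of YPD and SC minus uracil. Far fewer colonies without uracil means plasmid loss. If the counts match, or most cells stay dark under selection, retransform with verified plasmid.

Expect a few dark cells and uneven brightness even with selection, and avoid scoring the brightest, because overexpression can alter Snc1 localisation. For a quantitative comparison with Snc2, I'd integrate GFP-Snc1 the same way. At low expression, Snc1 tends to be fainter and more diffuse than Snc2, so check dim clones by PCR before discarding them.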